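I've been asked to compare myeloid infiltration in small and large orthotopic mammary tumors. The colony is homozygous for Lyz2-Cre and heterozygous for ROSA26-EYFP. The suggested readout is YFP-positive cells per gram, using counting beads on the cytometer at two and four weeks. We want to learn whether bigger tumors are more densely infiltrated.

A yellow-cell count combines how many cells are present with how many are labeled. Those can diverge badly. In one such mammary model, the reporter catches nearly every alveolar macrophage but only about every second tumor monocyte or macrophage. For tumor neutrophils it catches about every fifth, a poorer rate than in lung, though that number comes from mice with stabilized β-catenin as well. With coverage like that, a shift toward neutrophils could look like falling infiltration even if the total stayed constant.

I can't borrow those fractions as correction factors, since they aren't consistent from one lab to another. I'll stain about three tumors at each age for viability, CD45, CD11b, Ly6G, Ly6C and F4/80, and read YFP within each antibody-defined population. I also need lung processed in parallel, for alveolar macrophages as my positive reference, and a Cre-negative tumor bearer to establish each population's background in both organs.

My infiltration readout will be marker-defined cells per gram, with percent YFP in its own column.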